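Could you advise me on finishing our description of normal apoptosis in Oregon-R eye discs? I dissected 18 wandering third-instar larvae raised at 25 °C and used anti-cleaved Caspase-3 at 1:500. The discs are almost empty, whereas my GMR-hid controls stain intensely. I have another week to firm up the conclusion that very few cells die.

Most people would dissect more larvae, but extra discs cannot correct a marker's bias. Caspase-3 can label hid-induced death brightly while underdetecting normal death, so your control leaves baseline sensitivity untested.

Spend the week staining Oregon-R siblings with anti-cleaved Dcp-1 (Cell Signaling, Asp216, 1:200) and phalloidin. Take confocal stacks and look immediately anterior to the furrow, where Dcp-1 may expose a band of overlooked apoptotic progenitors. Labs disagree, without explanation, about whether it appears, so check your stock. Should both stains stay faint, write that little was detected. Death could still be occurring.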